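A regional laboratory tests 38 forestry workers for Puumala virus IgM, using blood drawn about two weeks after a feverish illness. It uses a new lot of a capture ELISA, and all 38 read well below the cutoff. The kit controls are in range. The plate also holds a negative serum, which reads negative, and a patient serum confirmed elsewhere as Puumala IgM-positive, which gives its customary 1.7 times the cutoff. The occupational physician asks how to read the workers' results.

The usual approach is to accept negatives whenever the kit controls pass, and its flaw is that some controls test only part of the assay. We can work out whether that matters here from how color arises.

Let C, A, D and E stand for capture, antigen, detection antibody and enzyme development, each equal to 1 if working and 0 if failed. A serum containing specific IgM gives signal only when C × A × D × E = 1. A biotinylated IgM control binds streptavidin directly and requires only C × E = 1. It therefore passes when A or D is zero, although every patient then reads negative. To establish all four terms, a real pathogen-specific IgM serum must read positive in the same run.

The confirmed Puumala serum did so on this plate, so all four terms equal 1. It is also a weak positive at its customary level, which argues against partial loss. The composition of the kit controls does not change this conclusion, and no repeat is needed. Apply the insert's cutoff and report all 38 workers as having no detectable Puumala IgM.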